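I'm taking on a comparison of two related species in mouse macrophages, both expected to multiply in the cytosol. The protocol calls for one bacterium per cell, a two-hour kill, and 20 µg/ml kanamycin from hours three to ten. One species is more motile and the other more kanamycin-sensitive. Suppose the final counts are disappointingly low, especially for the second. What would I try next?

I could add more bacteria, but that would leave untested my assumption that a mild, lengthy treatment acts only where I put it. Cells keep importing the liquid around them, so time can undo that separation. The macrophages would probably be dosing their own bacteria, and I would mistake the second species' drug sensitivity for poor adaptation to its host.

Nor can I dismiss 20 µg/ml because it does little in medium. Over seven hours it can suppress both species inside cells and account for a whole apparent difference.

My first change will be to drop it. I'll keep the short kill, rinse three times with warm medium, lyse baseline wells, and leave the others without any antibiotic. Supernatant plates after rinsing, midway and before final lysis will tell me whether outside regrowth is small enough to trust the counts.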